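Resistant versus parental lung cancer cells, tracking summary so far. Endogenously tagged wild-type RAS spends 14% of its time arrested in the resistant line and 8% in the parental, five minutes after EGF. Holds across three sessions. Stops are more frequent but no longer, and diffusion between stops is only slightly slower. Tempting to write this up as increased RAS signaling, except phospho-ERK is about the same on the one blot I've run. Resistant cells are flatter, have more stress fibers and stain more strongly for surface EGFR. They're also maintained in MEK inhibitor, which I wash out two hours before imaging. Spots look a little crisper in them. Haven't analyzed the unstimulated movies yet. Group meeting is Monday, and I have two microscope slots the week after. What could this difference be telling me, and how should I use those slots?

My best bet is more RAS engagement from extra EGFR and rebound after inhibitor washout. Feedback or saturation could hide that in phospho-ERK. Extra EGFR could also recruit more slow-moving SOS1, which can arrest RAS without extra downstream signaling. That may not hold in every line, so it needs checking. Alternatively, denser actin traps RAS, or crisper spots make stops easier to detect. On Monday, I'll call it "more frequent RAS arrest."

Before then, I'll analyze the unstimulated movies, matching localization precision and track length. An equal baseline gap would argue against a stronger EGF response.

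Slot one will compare both lines before and after EGF, alongside a membrane-anchor control. If that also stops more, I'll suspect membrane structure or optics.

Slot two will compare continued inhibitor with two-hour and 48-hour washouts, including parental cells treated overnight, to separate drug effects from resistance. I'll pair it with a RAS-GTP pull-down and a phospho-ERK time course. If the extra arrest is RAS-specific without extra RAS-GTP, I'll next test SOS1 colocalization and knockdown.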